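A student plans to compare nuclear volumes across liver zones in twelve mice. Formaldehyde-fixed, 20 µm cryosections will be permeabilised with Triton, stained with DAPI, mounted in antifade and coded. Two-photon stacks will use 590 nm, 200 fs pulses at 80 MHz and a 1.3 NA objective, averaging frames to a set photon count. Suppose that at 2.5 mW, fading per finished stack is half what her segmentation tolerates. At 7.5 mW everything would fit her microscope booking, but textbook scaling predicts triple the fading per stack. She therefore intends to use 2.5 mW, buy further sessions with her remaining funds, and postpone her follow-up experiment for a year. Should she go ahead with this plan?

A year's delay rests on that factor of three, so we should see where it comes from. Fluorescence rises with the square of power. If bleaching requires an excited molecule to absorb a third photon, it rises with the cube. Tripling power then gives nine times the signal rate and 27 times the bleaching rate, hence triple the fading at a fixed photon count. The arithmetic holds provided that the extra absorption remains unlikely.

Now we follow one excited DAPI molecule through the rest of the pulse. At 2.5 mW, each pulse carries about 30 pJ, or roughly a hundred million photons. Focused at 1.3 NA, that is roughly 10¹⁷ photons per square centimetre. An allowed excited-state transition in the visible might have a cross-section of roughly 10⁻¹⁷ to 10⁻¹⁶ square centimetres, although that is an assumed range for DAPI. Multiplying gives roughly one to ten opportunities for absorption per pulse. The extra step may therefore already be nearly saturated. If so, bleaching and fluorescence both scale approximately with the square of power, and fading per finished stack barely rises. She can afford a doubling.

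Could the initial excitation saturate too, wasting the extra power? With a modest two-photon cross-section, we would excite at most roughly a few percent of molecules per pulse, so that seems unlikely. Heating should be small in thin, weakly absorbing sections. Direct ultraviolet-like damage to DNA matters less in fixed tissue, although other bleaching routes could still steepen the curve.

I would not commit to the extra sessions or the postponement yet. The prediction has a substantial chance of overstating the fading, though I cannot be sure without a measurement. She should spend part of one session comparing 2.5 and 7.5 mW on spare sections at equal photon counts, then use 7.5 mW if fading stays within her segmentation tolerance.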